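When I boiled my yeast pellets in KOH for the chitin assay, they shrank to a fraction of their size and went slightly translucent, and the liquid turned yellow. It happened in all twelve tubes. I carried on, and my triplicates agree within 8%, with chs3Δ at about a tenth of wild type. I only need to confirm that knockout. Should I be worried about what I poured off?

No, that is what should happen. Hot KOH strips out protein, mannan and some glucan, along with the cell contents, which accounts for the yellow liquid. Chitin is alkali insoluble and stays in the small, translucent pellet with the remaining glucan.

Your numbers support that. Chs3 makes about 90% of the wall chitin, so a tenth of wild type is the expected result, with the remainder coming from Chs1 and Chs2. Accidentally pouring off bits of pellet would tend to scatter the triplicates, and yours agree well. Provided you normalised to the starting amount of cells and subtracted a reagent blank, there is no reason to repeat it.

This confirms the knockout phenotype. If you haven't checked the locus itself, add a colony PCR across a cassette junction, since losing a Chs3 helper such as Chs4 or Chs7 also gives low chitin.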